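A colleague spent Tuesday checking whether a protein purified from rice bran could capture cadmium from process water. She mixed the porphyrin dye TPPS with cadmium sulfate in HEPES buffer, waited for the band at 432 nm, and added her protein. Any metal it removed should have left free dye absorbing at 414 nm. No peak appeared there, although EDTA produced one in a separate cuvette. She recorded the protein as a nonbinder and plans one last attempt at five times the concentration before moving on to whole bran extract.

Her result should be recorded as inconclusive and repeated with 0.1% SDS. Proteins can bind metal-free TPPS and move its absorbance to longer wavelengths. With only 18 nm between the bands, released dye can pass for the cadmium complex. More protein will probably make this worse, whereas SDS suppresses the interaction. Her EDTA cuvette could not expose the problem because it contained no protein.

I would ask her to repeat the work as follows.

1. Combine 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0. Once the 432 nm band forms, add SDS to 0.1%. These are final concentrations.
2. Scan cadmium-free dye with and without the bran protein, each with and without SDS. Starting from 0.1%, settle on the lowest detergent level that holds the peak at 414 nm at her highest protein load.
3. Test the protein at about 0.05 mg/mL, scanning from 400 to 450 nm. Binding appears as a gain at 414 nm and a loss at 432 nm against a protein-free blank.
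4. Run 0.1 mg/mL lysozyme as a nonbinder. Also add EDTA with the bran protein present, and confirm that the 414 nm peak appears.
5. Separate the whole extract by size exclusion without detergent, adding reagent after the column. Follow protein at 225 nm and released dye at 414 nm. Mixing dilutes the SDS and may alter the pH, so check dye recovery and complex stability at the chosen flow ratio. Collect fractions in another run without reagent.

The recipe has been tried on very few samples, and protein folding in this much SDS is assumed. Weak, slow or detergent-sensitive binders may escape detection, and spare cadmium can fill scarce sites without freeing dye. Before accepting or rejecting the protein, she should check this qualitative answer by isothermal titration calorimetry without dye or detergent.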